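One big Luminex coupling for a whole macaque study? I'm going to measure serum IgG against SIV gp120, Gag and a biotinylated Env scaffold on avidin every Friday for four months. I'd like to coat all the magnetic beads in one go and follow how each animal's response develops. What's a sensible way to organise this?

Try single-use aliquots at −80°C, frozen as soon as coupling finishes. Over weeks in the fridge, some antigens can read higher and others lower, probably through protein instability, and your biotinylated scaffold is the main suspect. These beads tolerate freezing and one thaw in pH 7.4 PBS containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. The long-term benefit needs checking, so refrigerate some too. Run both against freshly thawed control serum after a day, then at four to six weeks alongside a fresh coupling. Go with frozen if it stays closer to fresh.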